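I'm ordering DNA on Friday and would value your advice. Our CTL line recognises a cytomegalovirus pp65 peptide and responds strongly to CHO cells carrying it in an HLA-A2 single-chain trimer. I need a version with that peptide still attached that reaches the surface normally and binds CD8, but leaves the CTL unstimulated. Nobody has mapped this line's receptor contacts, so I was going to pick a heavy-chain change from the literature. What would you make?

Make V152E, counting from the first residue of the mature heavy chain. It can eliminate responses that survive other helix substitutions, and its effect extends to unrelated TCRs.

Your reading will probably suggest K66A. However, contacts important with one peptide may be dispensable with another, and CTL need very little residual recognition. K66A can also cost you surface expression, even with the peptide attached.

Transiently express the V152E pp65 trimer, alongside other helix mutants if affordable. After about three hours with your CTL, require CD107a, IFN-γ and TNF all to sit at untransfected levels. Repeat with stable clones as bright for HLA-A2 as a high-expressing wild type. Include an irrelevant-peptide trimer in any TCR-like antibody staining.

To test CD8 function, coexpress a nonstimulatory V152E trimer with a little wild-type agonist and look for an enhanced response. Keep agonist out of the actual negative control.

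Few specificities have been checked with V152E, so let these tests decide whether it works for yours.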